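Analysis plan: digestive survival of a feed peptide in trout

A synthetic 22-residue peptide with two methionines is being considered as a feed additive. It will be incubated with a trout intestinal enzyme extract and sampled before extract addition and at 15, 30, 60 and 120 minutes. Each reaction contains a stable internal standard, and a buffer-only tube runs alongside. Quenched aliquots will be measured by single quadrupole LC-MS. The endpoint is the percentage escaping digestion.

The endpoint will count all full-length peptide, including oxidized forms. These can approach half the total within two hours, so following the starting mass alone could make a resistant additive appear digestible.

Before fixing the acquisition list, we will examine full scans of the first and last aliquots for fragments and oxygen additions. Each full-length form found will be recorded at m/z = (M + 15.999n + 1.007z)/z, with M the average mass, z the charge and n the added oxygens (0, 1, 2 or more).

Each form will be integrated at its own retention time, using identical charge states throughout. R(t) is the combined unmodified and oxidized area divided by the internal standard area, and survival is 100 × R(t)/R(0). The oxidized fraction will be tabulated separately. If the total drifts as that fraction grows, we will correct responses using a deliberately oxidized standard.

The buffer-only tube will not supply a correction, because the extract itself may affect oxidation. Evidence for this is limited, so every aliquot will be measured directly. We will conclude digestion only if the total declines while fragments accumulate.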